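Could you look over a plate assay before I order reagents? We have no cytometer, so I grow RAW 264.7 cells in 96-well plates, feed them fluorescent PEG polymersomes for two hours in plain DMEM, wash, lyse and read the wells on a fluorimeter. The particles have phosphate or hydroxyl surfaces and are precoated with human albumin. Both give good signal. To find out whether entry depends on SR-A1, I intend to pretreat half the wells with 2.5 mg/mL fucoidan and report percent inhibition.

Please give half of your particle wells to uncoated polymersomes. Percent inhibition assumes that fucoidan does nothing except close one route. With your cells, medium and dose, expect it to boost uptake of protein-free particles of both chemistries. A lysate reports the net result, so you could calculate zero inhibition while the receptor is being blocked.

1. For each surface, put uncoated and coated particles on the same plate, each with and without a 30-minute fucoidan pretreatment. Rinse away the growth medium first and stay serum-free. Include particle-free cells for every treatment.
2. Run several concentrations on both preparations, reaching saturation. A lack of inhibition at a low concentration tells you little.
3. Subtract the matching particle-free lysate reading and normalize for cell content. Take the median of the technical wells, then compute R = fucoidan signal / vehicle signal for each independent culture.
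4. Test the coating-by-fucoidan interaction on the logged signals. You can also report R(coated)/R(bare), but don't convert it to a percentage of receptor-mediated uptake. It assumes that both preparations get the same boost, which has not been validated.
5. Read the uncoated wells first. If they rise, a fall in coated wells supports albumin recognition, no change may be masked blockade, and a matching rise gives no sign of recognition.
6. Check survival and surface SR-A1 in parallel wells, and confirm the receptor with siRNA. Polyinosinic acid may give an inconclusive answer.
7. Measure albumin folding by circular dichroism, since polarity won't reliably predict it. Measure zeta potential before and after coating too, as albumin may help your phosphate particles enter just by shielding their charge.

The boost rests on limited evidence and has no known mechanism or standard size, so keep those uncoated wells on every plate.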